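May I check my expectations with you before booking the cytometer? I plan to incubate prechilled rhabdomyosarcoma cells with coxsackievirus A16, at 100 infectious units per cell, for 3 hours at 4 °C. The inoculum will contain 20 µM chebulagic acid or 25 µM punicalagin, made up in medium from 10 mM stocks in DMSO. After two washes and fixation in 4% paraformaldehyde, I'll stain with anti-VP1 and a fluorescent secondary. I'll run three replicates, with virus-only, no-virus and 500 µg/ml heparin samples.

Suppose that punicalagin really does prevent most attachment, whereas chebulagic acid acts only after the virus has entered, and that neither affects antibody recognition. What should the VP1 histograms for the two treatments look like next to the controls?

Let's follow the virus from inoculum to detector. It first meets the tannins and their solvent, so we should ask whether DMSO could reduce attachment by itself. Our dilutions are 500-fold and 400-fold, giving 0.2% and 0.25% DMSO. Appreciable membrane disruption generally takes concentrations of several percent or more, and this virus has a sturdy capsid with no envelope. The two treatments also contain almost the same amount, so solvent could hardly separate them. Matching DMSO in the virus-only sample is tidy, but it shouldn't change our result.

Next the virus reaches the cells. At 4 °C it can attach, but endocytosis is essentially stopped, even over 3 hours. Could we lose signal to the cell interior, or let chebulagic acid reach the step it inhibits? Either would need substantial warming before fixation, which prechilled cells and cold washes prevent. There is also no replication to make new VP1.

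The washes then discard unbound virus, and paraformaldehyde fixes what remains on the surface, where antibody can reach it without permeabilisation. We should avoid trypsinising after binding, since that could strip it off. With 100 infectious units per cell, and usually many more physical particles carrying VP1, we have a reasonable prospect of a clear signal. Since neither compound alters antibody recognition, fluorescence should track attached virus.

We therefore expect the virus-only histogram to lie to the right of the no-virus background, with chebulagic acid essentially overlapping virus-only. Punicalagin should shift well to the left, towards no-virus, perhaps retaining a small residual signal because it blocks most attachment rather than all. Heparin should also shift left, to the extent that this strain relies on heparan sulfate, and need not match punicalagin exactly. Your design should distinguish the two mechanisms, so go ahead and book the cytometer.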